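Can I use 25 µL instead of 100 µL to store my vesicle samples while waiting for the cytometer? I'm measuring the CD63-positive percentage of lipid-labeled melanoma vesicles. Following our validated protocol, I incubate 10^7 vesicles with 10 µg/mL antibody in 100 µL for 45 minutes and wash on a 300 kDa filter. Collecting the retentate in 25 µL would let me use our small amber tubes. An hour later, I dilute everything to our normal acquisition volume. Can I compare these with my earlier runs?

Yes, go ahead and analyze them as usual.

Volume matters for CD63 while the antibody is binding. Incubating the same number of vesicles in a quarter of the volume, at the same antibody concentration, can sharply reduce the percentage detected even when CD81 and CD9 look normal. Your incubation still takes place in 100 µL, with the same vesicle input and antibody dose. The smaller volume comes after free antibody has been washed away, so there is no reason to optimize the staining again.

1. Stain as you do now. Your 10 µg/mL in 100 µL requires 1,000 ng of antibody. Mix for 45 minutes at room temperature in the dark.
2. Prepare an isotype at the same concentration and an antibody-only control without vesicles. Carry both through the same handling as the samples.
3. Wash on the 300 kDa filter. Collect in 25 µL, pipetting gently to recover the vesicles, and keep the tubes capped and dark.
4. Bring each sample to your normal acquisition volume and mix well. This returns the vesicles to about the concentration you normally run.
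5. Trigger on the lipid dye, using your established instrument settings. Keep aborted events below 5%, diluting further if necessary.
6. Run your routine dilution series. Halving the concentration should roughly halve the event rate, which supports counting vesicles individually.
7. Confirm that detergent removes the positive events and that they are rare in the antibody-only tube.
8. Set the gate against the isotype. Divide CD63-positive vesicle events by all dye-positive vesicle events and multiply by 100.

If those ordinary controls pass, compare the percentages directly with your earlier runs. Record the collection volume in your notebook, and keep using your validated antibody concentration. You don't need a correction factor or any additional antibody.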